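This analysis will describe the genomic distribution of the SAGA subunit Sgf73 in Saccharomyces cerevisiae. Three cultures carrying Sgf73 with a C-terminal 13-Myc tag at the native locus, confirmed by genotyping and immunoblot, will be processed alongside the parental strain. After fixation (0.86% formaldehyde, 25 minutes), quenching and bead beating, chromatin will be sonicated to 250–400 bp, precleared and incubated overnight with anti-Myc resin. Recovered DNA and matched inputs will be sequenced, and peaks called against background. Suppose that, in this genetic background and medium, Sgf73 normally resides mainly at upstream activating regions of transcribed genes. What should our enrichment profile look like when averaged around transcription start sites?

The 13-Myc tag adds roughly 20 kDa to Sgf73, which raises the question of whether we will be mapping a normally functioning protein. To move the profile, the tag would have to exclude Sgf73 from SAGA or redirect the complex. Neither is likely. Sgf73 engages the deubiquitination module through its N-terminus and the SAGA core through an internal region, so a flexible C-terminal extension should leave both contacts intact. Recruitment to upstream activating regions depends largely on activators binding other subunits, notably Tra1. The fusion is also made from its own promoter and is detectable by immunoblot, so we will read its distribution as that of normal Sgf73.

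Averaged around transcription start sites, input-normalised enrichment should form a broad peak roughly 100–400 bp upstream, declining across the start site towards background within gene bodies. Its width will reflect both the 250–400 bp fragments and the variable spacing of activating sequences. The peak should appear in all three cultures, be generally stronger at actively transcribed genes, and be essentially absent from the untagged parent.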